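Skimming a seaweed protocol, I'd have taken the weight of the calcium precipitate for the alginate yield. But calcium brings down other material too, including fucose-rich polysaccharide, and after a mild extraction alginate may be a small part of the pellet. Only analyzing its composition tells.

Then I read about blots for DNA:RNA hybrids. The antibody also recognizes double-stranded RNA, which outlasts routine enzyme treatment and varies by strain, inflating the spots unevenly. In both cases, a preparation step is trusted to leave one thing, and whatever remains gets that name.

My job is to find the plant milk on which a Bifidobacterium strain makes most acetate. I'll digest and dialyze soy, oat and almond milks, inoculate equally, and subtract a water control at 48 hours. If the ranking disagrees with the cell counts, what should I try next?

Dialysis is my trusted step, and "produced acetate" is my name for what remains. Any acetate supplied by a milk would raise its score without any bacterial work. Neither reading's remedy transfers, because carried and new acetate are chemically identical. I have to separate them by time.

Dialyzed foods can bring acids into stool cultures, where an apparent product may really be falling from a high start. For my pure culture that's a suspicion, and worth checking on the first run. I'll freeze supernatant from every tube immediately after inoculation, see whether each milk starts above water, and rank by each tube's change minus the control's change.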